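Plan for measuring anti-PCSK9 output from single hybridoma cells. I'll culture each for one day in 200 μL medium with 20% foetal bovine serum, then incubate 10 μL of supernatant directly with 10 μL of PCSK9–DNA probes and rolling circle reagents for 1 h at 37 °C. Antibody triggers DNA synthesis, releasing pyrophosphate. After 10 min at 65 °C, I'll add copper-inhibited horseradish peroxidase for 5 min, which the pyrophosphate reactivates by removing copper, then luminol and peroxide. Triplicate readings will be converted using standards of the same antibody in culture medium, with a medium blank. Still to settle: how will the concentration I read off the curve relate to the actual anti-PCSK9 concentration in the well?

The readout is indirect, so anything that starts DNA synthesis or takes copper away from the peroxidase could be counted as antibody. Serum is the main source of such material, including albumin, bovine immunoglobulins and enzymes. The standards and blank contain the same medium, so its effects on background and slope are already built into the curve.

That leaves whatever the cell adds. Could its pyrophosphate, ATP or thiols give a false signal? One cell of roughly 2 pL in 200 μL is diluted about a hundred million times. Even if it burst, a metabolite present at several millimolar would reach only tens of picomolar. A day of steady release could give considerably more, but still very little beside the amino acids and roughly 100 μM albumin already available to bind copper. Unrelated antibody is no more of a threat. A hybridoma secretes roughly tens of picograms a day, which is tiny beside the bovine immunoglobulin in the blank, and it would still have to recognise the probes to trigger amplification.

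The cell therefore leaves the medium essentially unchanged apart from its antibody, and the standards use that same antibody, so binding and amplification should match. For readings within the standard range, the concentration from the curve should equal the actual anti-PCSK9 concentration in the well, within assay error. Multiplying by 0.2 mL gives that cell's output for the day.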